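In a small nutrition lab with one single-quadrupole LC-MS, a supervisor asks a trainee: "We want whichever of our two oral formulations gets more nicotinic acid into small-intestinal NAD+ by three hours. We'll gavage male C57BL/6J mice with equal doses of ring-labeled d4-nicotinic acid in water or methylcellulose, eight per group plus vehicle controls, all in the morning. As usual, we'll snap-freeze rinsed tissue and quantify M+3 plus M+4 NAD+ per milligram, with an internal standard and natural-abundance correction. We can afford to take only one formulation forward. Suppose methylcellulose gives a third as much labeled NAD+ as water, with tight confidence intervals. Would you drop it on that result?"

I need to decide whether a threefold gap could arise without a real difference in labeled intestinal NAD+ at three hours.

Methylcellulose is viscous, so it could slow gastric emptying or diffusion to the mucosa, and that group might simply peak later. But the stated goal is delivery by three hours, so a delay would be a legitimate reason for it to lose. The same applies if it changes how much precursor the liver or gut bacteria take.

Could the polymer distort the measurement? Adherent material might add weight, but it could hardly triple the mass of rinsed tissue. Little of it should survive rinsing and extraction to reach the ion source, and the internal standard should track losses and suppression. Unabsorbed nicotinic acid cannot be mistaken for NAD+ at these masses.

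The deuterium is not entirely passive either. The label at ring position four sits where hydride transfer occurs, so redox cycling converts M+4 NAD+ to M+3. Counting only M+4 could confuse faster cycling with poorer delivery, but we sum both. Any isotope effect on synthesis applies to both groups, since they receive the same tracer.

A single quadrupole cannot distinguish those ions from the natural isotope tail of endogenous NAD+, but the correction and vehicle controls cover that. The d4 form of the intermediate NAAD falls at M+5, outside the sum. Snap-freezing limits degradation, and morning dosing keeps circadian state comparable. With eight mice per group and tight intervals, I cannot reasonably attribute the gap to a stray bad gavage.

The plausible ways for methylcellulose to lower the signal this much are real effects on the outcome we chose, so I see little risk of discarding the better formulation. Yes, I would drop it and take water forward.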